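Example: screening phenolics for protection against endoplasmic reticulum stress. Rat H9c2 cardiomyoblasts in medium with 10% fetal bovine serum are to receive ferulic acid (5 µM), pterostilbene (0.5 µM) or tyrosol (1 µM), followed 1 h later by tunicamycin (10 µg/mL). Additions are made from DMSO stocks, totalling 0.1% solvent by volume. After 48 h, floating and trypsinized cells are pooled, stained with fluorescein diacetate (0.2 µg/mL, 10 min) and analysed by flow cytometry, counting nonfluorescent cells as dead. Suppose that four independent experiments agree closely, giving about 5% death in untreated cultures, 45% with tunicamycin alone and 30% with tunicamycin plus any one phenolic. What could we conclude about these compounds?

The final number is the fraction of recovered cells that fail to make and retain fluorescein, so both the cells and the dye need following. A cell that dies during the 48 h may stay attached, float off or disintegrate. Pooling recovers the first two, but fragments can be lost in the supernatant or the debris gate. Meanwhile, survivors may divide and dilute the dead fraction. Starting from 45 dead and 55 live cells, reaching 30% without any rescue would require selectively losing nearly half the dead cells or almost doubling the live ones. Neither is likely, since the cultures are handled alike and this much tunicamycin strongly restrains division.

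The dye enters cells, is cleaved by esterases and stays only behind an intact membrane. Residual serum can hydrolyse some outside, and fluorescein slowly leaks or is pumped out. Could the phenolics shift cells across the gate by altering these steps or fluorescing themselves? They absorb in the ultraviolet, with negligible excitation at 488 nm, and are dilute even before harvesting removes most of them. Live and ruptured cells are normally widely separated in brightness, so a modest change in retention would not reclassify 15% of the population. Early apoptotic cells do still stain, which means delayed death would count as survival.

The tunicamycin must also reach its target. At roughly 12 µM it exceeds every phenolic, by over twentyfold for pterostilbene, so sequestration in the medium is implausible. Reduced uptake remains possible, but would be a mechanism of protection against this drug.

Each compound can therefore be concluded to partly protect H9c2 cells from tunicamycin-induced death at 48 h, by 15 percentage points, or about 38% of the excess over background. Single, different concentrations do not establish a potency ranking or a shared mechanism. Showing that they relieve ER stress itself would take markers such as CHOP and spliced XBP1, and a second stressor such as thapsigargin.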